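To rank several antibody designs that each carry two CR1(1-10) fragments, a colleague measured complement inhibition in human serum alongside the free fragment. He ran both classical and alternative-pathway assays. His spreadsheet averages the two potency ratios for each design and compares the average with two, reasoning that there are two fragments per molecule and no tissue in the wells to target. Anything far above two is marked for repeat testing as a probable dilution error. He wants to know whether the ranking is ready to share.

The ranking needs redoing, because the spreadsheet may be flagging his best designs as mistakes. The absence of tissue does not make the fragments act independently. Alternative-pathway convertases form on patches of C3b, and a molecule held by one CR1 unit can probably grip a second C3b with the other. The C4b-based classical convertases appear to offer much less of this advantage. Averaging hides the difference.

He should first keep one column per pathway and compute R as the monomer IC50 divided by the fusion IC50. Both values must be in moles of intact protein, from one plate, with serum dilution handled alike. Every curve needs an upper and a lower plateau. Halving R gives the gain per fragment.

Next he should sort the designs by attachment site. C-terminal fusions tend to beat N-terminal ones, particularly in the classical pathway, and using both heavy-chain C-termini works best. For that format, the benchmark is about 6-12 in the alternative pathway and about two in the classical. He should rank within each pathway and use 4-15 and 1-3 as provisional windows. Once verified lots have been run independently, he can substitute the mean log R plus or minus three standard deviations.

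The flags should change too. An alternative-pathway value around 1-3 warrants a clipping check, however normal the classical value looks. When both values are low, the protein may be inactive or less concentrated than recorded. Values above the windows warrant a look at aggregation, concentration and the condition of the reference.

Finally, he should confirm the order by hemolysis and verify that the unfused antibody does not inhibit. Because avidity is an inference, a one-fragment fusion and an untargeted two-fragment Fc fusion are useful for distinguishing valency from targeting. Antigen binding needs its own assay. Other linkers, regulators or serum species would require newly measured benchmarks.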